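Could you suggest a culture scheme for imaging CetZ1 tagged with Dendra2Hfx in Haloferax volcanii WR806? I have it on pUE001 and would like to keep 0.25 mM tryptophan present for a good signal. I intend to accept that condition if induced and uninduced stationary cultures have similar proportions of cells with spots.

Compare brightness and persistence too. With FtsZ1, similar proportions hide a roughly tenfold brightness gap between transient uninduced pUE001 spots and lasting induced pTA962 foci. CetZ1 may behave differently.

Grow your strain for three days with 0 or 0.25 mM tryptophan, dilute into matching medium, and image at 0, 12 and 18 hours with fixed settings. If only induced cells retain foci, try tryptophan-free precultures and gentler induction, then recheck. If both do, verify localization independently. If neither does and induced cells are clearly brighter, keep continuous induction.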